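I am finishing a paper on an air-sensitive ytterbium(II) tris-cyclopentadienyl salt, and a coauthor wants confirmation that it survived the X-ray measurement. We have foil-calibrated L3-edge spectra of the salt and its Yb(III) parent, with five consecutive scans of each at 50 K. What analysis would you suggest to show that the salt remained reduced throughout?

Most people would first compare the main peak energies, and here that is right. It becomes unreliable for 4fⁿ5d¹ ions such as Ho(II), whose peaks barely move. Their integrity is judged by the loss of a second-derivative minimum 2–3 eV below the precursor's peak. Ytterbium(II), however, is 4f¹⁴5d⁰, so its peak lies a full 7–8 eV below the parent's. Normalize and overlay your spectra, then check each scan for a peak at the Yb(III) energy. A dominant lower peak, with no growth of the upper one, shows that the salt stayed predominantly divalent.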